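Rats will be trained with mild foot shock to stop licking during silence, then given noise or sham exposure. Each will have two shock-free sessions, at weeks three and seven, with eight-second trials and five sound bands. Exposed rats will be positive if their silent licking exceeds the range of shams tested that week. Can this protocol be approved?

The penalty that built the behavior is missing at test, and unenforced habits weaken. That produces false tinnitus when rats are judged against a cutoff from their shocked baseline, since even shams drift over it. It is why weeks of daily testing need continued mild, capped shock.

This draft, however, uses two widely spaced sessions and a reference group that loses the shock for just as long. Ordinary loss of suppression is already included in the sham range, and shock-free testing is usable under these conditions. Proceed as written.

1. Run both sessions without shock.
2. Calculate licks per silent trial for each preceding band.
3. Score exposed rats against that week's sham range.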